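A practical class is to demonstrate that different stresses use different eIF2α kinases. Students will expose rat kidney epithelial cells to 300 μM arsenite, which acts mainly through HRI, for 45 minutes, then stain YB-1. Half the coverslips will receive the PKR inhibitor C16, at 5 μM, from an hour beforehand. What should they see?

Predicting unchanged granules assumes that the inhibitor reaches the readout only through its named target. Any other route adds its own effect. In neurons, for example, blockers of one calcium channel type also shrink the voltage spike, probably reducing entry through other channels.

Here the additional effect is on protein location. C16 shares with actinomycin D the ability to move nuclear HuR and TIA-1 into the cytoplasm, a change that accompanies granule suppression and may cause it. Students could wrongly decide that arsenite uses PKR.

Expect few or no granules, with eIF2α phosphorylation intact. Have the class measure that phosphorylation and stain HuR after C16, with and without arsenite. Nuclear intensity divided by cytoplasmic intensity should fall below the vehicle value.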